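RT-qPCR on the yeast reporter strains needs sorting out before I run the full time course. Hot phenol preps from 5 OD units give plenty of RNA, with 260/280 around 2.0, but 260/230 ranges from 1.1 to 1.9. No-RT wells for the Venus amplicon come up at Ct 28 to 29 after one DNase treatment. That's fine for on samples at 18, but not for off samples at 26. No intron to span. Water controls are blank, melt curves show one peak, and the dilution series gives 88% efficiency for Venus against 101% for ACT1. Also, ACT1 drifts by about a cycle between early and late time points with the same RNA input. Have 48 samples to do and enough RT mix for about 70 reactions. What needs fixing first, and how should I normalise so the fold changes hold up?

Fix the DNA carryover first. A gap of two to three cycles means that roughly 12 to 25% of your off signal is DNA, which compresses the fold changes.

- Repeat the DNase on no more than 10 µg RNA in 50 µL for 30 minutes at 37 °C, then column purify with an extra wash, which should also improve 260/230. Aim for no-RT wells at least five cycles later than the off samples, ideally seven. If DNA persists, re-extract with acid phenol, avoiding the interface.
- Rerun the Venus dilution series on cleaned material. An efficiency of 88% is usable if linear through your off Cts, but assuming 100% turns about 156-fold into 256-fold over eight cycles. Redesign the primers if it's nonlinear.
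- Replace ACT1, which can change with growth phase. Test TAF10, ALG9 and UBC6, and normalise to the geometric mean of at least two stable ones, using each assay's measured efficiency. Do statistics on log values.

Spend eight RT reactions on a pilot covering early and late, on and off, in duplicate. That leaves 48 for the time course and 14 for repeats. Use equal input, say 500 ng, and dilute each cDNA fivefold to cover all the genes. No-RT controls can use equivalently diluted RNA, so they needn't cost any mix.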